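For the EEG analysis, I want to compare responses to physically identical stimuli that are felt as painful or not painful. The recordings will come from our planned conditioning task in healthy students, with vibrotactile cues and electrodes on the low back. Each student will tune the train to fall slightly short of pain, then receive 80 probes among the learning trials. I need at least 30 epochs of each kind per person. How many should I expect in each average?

I should expect roughly 60 painful and 20 non-painful epochs, before artefact rejection. Self-tuned trains like this hurt on about three quarters of test trials, so my smaller average would fall short.

I need to pilot the probe with computer delivery, both cues and the learning trials, looking for an even split across cues. If painful answers dominate, I'll try two pulses or a lower tuning target. Those are unproven fixes, so I'll pilot again and book the EEG sessions once the split holds near half.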